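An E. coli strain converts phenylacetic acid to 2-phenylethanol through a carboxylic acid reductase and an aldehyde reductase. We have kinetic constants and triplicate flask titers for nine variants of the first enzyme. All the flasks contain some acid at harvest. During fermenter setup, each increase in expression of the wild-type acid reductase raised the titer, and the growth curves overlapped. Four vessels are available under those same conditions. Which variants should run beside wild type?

The choice follows from the balance on the aldehyde, A:

dA/dt = E × v − R.

Here E is the concentration of acid reductase, v is its rate per enzyme, and R is the rate of aldehyde removal. While removal keeps up, A stays low and alcohol forms at about E × v. If formation exceeds the capacity for removal, aldehyde can damage cells or be oxidized back to acid. Leftover acid can then mean too much activity, which flasks may hide because their flux is lower. When that is possible, a slow variant that maintains flask titer deserves a vessel.

The two cases predict different responses to raising E. An overloaded strain should grow or produce worse, whereas a strain limited by the first step should produce more. Here, higher expression raised titer in the fermenter itself and left growth unchanged. Removal is keeping up, so the usual choice of faster enzymes is right.

1. Discard variants that grow poorly or whose flask titers fall below wild type by clearly more than the replicate scatter.
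2. Calculate v = kcat × S/(Km + S) for the rest at low, middle, and high plausible intracellular acid concentrations S. Divide each result by the wild-type value.
3. Compare kcat/Km as well, because S is uncertain and v approaches (kcat/Km) × S when substrate is scarce.
4. Take the three fastest variants across that range, using flask titer to break ties. There is no need to reserve a vessel for a slow one.
5. Run them beside wild type at the same expression setting. Follow alcohol, acid, and biomass over time to confirm that growth holds at the higher rates.
6. Replicate the best run and confirm the variant in fed-batch before making further mutations.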